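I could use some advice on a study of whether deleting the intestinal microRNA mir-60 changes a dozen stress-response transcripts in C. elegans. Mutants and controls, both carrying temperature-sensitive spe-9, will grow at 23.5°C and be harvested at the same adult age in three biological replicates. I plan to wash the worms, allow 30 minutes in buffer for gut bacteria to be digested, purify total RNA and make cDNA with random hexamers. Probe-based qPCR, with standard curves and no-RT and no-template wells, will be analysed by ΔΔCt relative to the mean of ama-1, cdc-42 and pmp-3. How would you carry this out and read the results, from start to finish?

Normalisation would mislead if losing mir-60 shifted the reference genes. However, ama-1, cdc-42 and pmp-3 serve unrelated functions, and a false twofold result would require all three to move twofold together, or one to move eightfold. That is unlikely for the loss of one intestinal microRNA. Even a 30% rise in one would shift their geometric mean by only about 9%.

The handling steps also have side effects. The buffer clears bacteria but begins a fast, and a crowded pellet can become hypoxic. Thirty aerated minutes is mild and shared, so it is unlikely to create a large genotype difference. The warmth and spe-9 sterility are likewise shared. Worms sticking to plastic mainly reduces yield, while extraction reagent carryover would show in a dilution series. Hexamers copy ribosomal and residual bacterial RNA, but specific probes and worm reference genes make that unimportant.

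The plan can therefore proceed as designed. Synchronise both strains, grow them side by side at 23.5°C and confirm that the plates lack progeny. Wash in temperature-matched buffer, rock for a timed 30 minutes, pellet and snap-freeze. Disrupt the cuticle thoroughly, purify and DNase-treat the RNA, check its integrity and reverse-transcribe equal amounts. Standard curves should show similar efficiencies of about 90 to 110%, no-template wells should be negative, and no-RT wells should be negative or at least five cycles later than samples. The Ct differences among the references should agree between genotypes within roughly half a cycle.

For each sample, subtract the mean reference Ct from the target Ct, then subtract the mean control ΔCt. Fold change is 2 raised to minus ΔΔCt, so a value of −1 means a doubling. Test the ΔCt values, allowing for twelve targets. Consistent shifts can be read as direct or indirect effects of mir-60 loss on whole-worm transcript abundance.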